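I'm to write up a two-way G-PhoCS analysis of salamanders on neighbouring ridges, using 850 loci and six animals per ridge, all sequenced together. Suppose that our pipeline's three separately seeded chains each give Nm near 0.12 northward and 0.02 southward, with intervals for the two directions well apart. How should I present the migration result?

A batch difference between ridges would be the common worry, but the samples share one sequencing run.

I would be claiming an asymmetry from a sampler's intervals, which can be too narrow when a fresh start would land elsewhere. In G-PhoCS this happens above roughly one migrant per generation, where amount and direction can change between runs, probably because the populations are almost one interbreeding pool.

My larger estimate, though, is about an eighth of that threshold, and independent starts reach the same answer. These are the conditions in which the ordinary reading holds.

I'll tabulate each run's Nm in both directions with its credible interval, and state plainly that gene flow is low and predominantly northward.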